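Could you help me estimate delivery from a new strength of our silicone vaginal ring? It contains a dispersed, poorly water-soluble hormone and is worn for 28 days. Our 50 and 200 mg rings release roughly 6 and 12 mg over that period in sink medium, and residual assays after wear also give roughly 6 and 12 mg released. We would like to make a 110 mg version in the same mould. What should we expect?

You can use square-root scaling. With a hormone like this, I first look at whether the small volume of vaginal fluid is limiting delivery. When it saturates, worn rings release much less than they do under sink conditions, and raising the loading stops raising the dose. Your worn rings keep pace with the sink test right up to 200 mg, and quadrupling the loading doubles their output. The matrix is therefore in control across the range you need.

1. Calculate the new release as known release × √(new loading/known loading). That gives 6 × √(110/50), or about 8.9 mg in 28 days. Starting from the 200 mg ring gives the same answer.
2. Make the new batch with the same silicone, cure and drug particle size.
3. Run your normal sink test and check that it comes out near 9 mg.
4. Include routine residual assays when the rings are first worn.

Separate corrections for each loading would add nothing here. Revisit the question if you go beyond 200 mg or change the polymer or dimensions.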